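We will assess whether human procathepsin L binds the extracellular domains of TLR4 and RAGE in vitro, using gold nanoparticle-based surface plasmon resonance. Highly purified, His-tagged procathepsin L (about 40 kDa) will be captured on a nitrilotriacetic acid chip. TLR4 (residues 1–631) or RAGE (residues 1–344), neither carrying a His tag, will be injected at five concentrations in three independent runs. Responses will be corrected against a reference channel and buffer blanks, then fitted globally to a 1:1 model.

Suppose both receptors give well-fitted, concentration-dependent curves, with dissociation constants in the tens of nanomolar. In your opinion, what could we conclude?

I would first consider whether tethering procathepsin L could create or distort the interaction. His-tag capture holds it by one end under mild conditions, leaving most of a protein roughly 5 nm across exposed. Any molecules that are obstructed would mainly lower the maximum response. To turn a weak 10 µM interaction into a 30 nM one, tethering would have to supply about 300-fold in affinity, or roughly 14 kJ/mol, for two unrelated receptors. A shift of a few-fold is plausible, but one that large is unlikely, and a partly denatured, sticky surface would tend to fit a 1:1 model poorly.

I would also compare the rates. With an illustrative association rate of 100,000 per molar per second, a 30 nM constant implies dissociation at 0.003 per second, a half-life of about four minutes. Loss of His-tagged protein from the chip usually takes tens of minutes to hours, so it might modestly bias the off-rate, but would not generate rising, concentration-dependent curves. Your receptors also have no tags to bind vacant nickel sites, and the reference and blanks account for background binding and bulk shifts.

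You could reasonably conclude that procathepsin L binds directly to the extracellular domains of both TLR4 and RAGE in vitro, with apparent affinities in the tens of nanomolar under these conditions. Whether that binding occurs on cells and triggers signalling is the next question.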